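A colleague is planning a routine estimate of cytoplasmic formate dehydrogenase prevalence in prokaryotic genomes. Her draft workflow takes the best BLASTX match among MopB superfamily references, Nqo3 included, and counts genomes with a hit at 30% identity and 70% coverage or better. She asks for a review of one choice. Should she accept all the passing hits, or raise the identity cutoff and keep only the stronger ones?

A strong overall match does not prove that the metal ligand is present, so neither option is enough. At her current thresholds, apparent Nqo3/NuoG subunits can pass as formate dehydrogenase despite the Nqo3 reference, although evidence is slight and the rate undetermined. A stricter cutoff could also lose divergent enzymes. She should keep her thresholds, translate and align all hits, and look for cysteine or selenocysteine, including candidate UGA codons, at the ligand site. If many lack both, she should examine neighboring genes and recheck plausible enzymes. She should then report only ligand-bearing hits.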